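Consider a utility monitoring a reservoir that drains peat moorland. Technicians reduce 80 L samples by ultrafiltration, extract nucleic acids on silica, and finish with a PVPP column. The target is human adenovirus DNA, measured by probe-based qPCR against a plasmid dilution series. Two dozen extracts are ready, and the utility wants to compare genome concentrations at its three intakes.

Most analysts would add BSA to the master mix and run the assay with an inhibition control, and here that is the right choice.

BSA can fall short when RNA viruses in such concentrates are measured by one-step RT-qPCR. Humic substances that survive cleanup appear to hinder reverse transcription, and T4 gene 32 protein at 25 ng/µL may then help considerably. Adenovirus, however, has a DNA genome. This assay contains no reverse transcription step, so that reason for adding the protein does not apply.

Use non-acetylated BSA at 400 ng/µL in both samples and standards, include no-template controls, and read copies from the plasmid curve. Convert to copies per liter using the fraction of the original sample represented in each reaction.

Evidence on additives is limited and varies among laboratories, and humic material can also affect DNA polymerase. Verify the mix by spiking adenovirus DNA into each extract and into water, allowing for native target. Dilute or repurify any extract that runs more than about two cycles late, and otherwise compare the intakes directly.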